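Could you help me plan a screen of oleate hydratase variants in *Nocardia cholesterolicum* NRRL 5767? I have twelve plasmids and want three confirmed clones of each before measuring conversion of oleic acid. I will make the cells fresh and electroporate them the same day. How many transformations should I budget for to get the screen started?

Most people would make ice-washed cells and add more cuvettes, but that preparation gives very few transformants in your strain. Room-temperature preparations give many more, though temperature's own share of the gain awaits a matched comparison. Use three water washes and one 10% glycerol wash at room temperature, then resuspend in 10% glycerol, chill and pulse straight away. Expect tens of colonies from several micrograms of DNA. Budget one pulse per variant, a no-DNA control and some repeats, and begin the conversion assays once PCR confirms three clones of each.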